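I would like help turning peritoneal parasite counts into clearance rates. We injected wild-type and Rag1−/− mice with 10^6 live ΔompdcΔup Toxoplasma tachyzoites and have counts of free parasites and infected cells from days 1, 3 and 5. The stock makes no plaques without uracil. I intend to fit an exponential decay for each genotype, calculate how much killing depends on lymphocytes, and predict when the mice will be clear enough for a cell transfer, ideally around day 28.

A simple decay fit would mistake the balance of division and loss for killing, and could schedule your transfer after the Rag1−/− mice have died. At this dose, expect their burden to rise roughly tenfold within two weeks, with deaths by about three. Your samples end before that expansion.

First test the assumption of zero division, because plaque assays miss slow growth on trace uracil. Filter and twice wash your stock and cps1-1, which these mice reportedly tolerate. Infect fibroblasts at a multiplicity of 0.1 for one hour without uracil, rinse, and add zero or 0.25–512 µM uracil in doubling steps. At 32 hours, score 50 random vacuoles in each duplicate culture, and perform three independent runs.

If parasites per vacuole rise at low micromolar concentrations, or far below the reference, report your slopes as net change and use the stricter strain for transfers.

Host uracil is the likely but unproven cause. Pilot for four weeks with humane endpoints, count through day 12, and reculture recovered parasites with and without uracil to check for reversion.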